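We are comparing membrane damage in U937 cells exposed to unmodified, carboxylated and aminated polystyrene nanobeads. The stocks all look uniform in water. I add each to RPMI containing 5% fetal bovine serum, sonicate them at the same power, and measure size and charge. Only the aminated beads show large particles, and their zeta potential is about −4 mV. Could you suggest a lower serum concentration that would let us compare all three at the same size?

Readings like these can arise when sonication itself clumps aminated beads in complete medium, at a power the other surfaces tolerate. The low charge makes serum look responsible, yet such beads can initially stay mostly separate if simply vortexed.

Keep your serum level for now. Halve a new aminated preparation, sonicate one tube, vortex the other, and immediately measure both alongside medium alone. If only sonication brings out large particles, use vortexing just before each exposure. If both tubes are aggregated, then examine the medium, bead concentration and stock.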